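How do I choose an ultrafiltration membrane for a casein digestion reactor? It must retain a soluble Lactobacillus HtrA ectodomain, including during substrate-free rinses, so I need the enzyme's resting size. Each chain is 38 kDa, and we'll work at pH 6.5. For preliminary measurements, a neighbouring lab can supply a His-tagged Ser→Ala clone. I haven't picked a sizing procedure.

Best answer: With that clone you would be specifying equipment for one molecule from measurements on a slightly different one. A replacement chosen for being inert may differ physically too. An HtrA carrying Ser→Ala can come out chiefly as hexamers even though its parent is monomeric. Only one enzyme is known to do this, but if yours does, you would choose a membrane for about 230 kDa and rinse your 38 kDa catalyst away.

Size the wild type. Why the mutation changes assembly is unknown, so refolding the borrowed protein to remove ligands won't make it trustworthy. Put the serine back, purify natively, and confirm intact chains and β-casein cleavage. Then run a calibrated sizing column in rinse buffer, down to your working concentration. The Gram-positive ectodomains characterised so far purify as monomers without inactivation, so don't budget on a trimer. If yours agrees, start with a 10 kDa cutoff.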